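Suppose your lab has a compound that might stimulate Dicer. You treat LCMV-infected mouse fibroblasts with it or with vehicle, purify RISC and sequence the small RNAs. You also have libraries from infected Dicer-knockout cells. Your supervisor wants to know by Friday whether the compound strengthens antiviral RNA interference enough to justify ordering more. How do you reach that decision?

Your reads arise by more than one route. Dicer cuts double-stranded RNA into pieces of about 22 nucleotides. But LCMV also gives rise to abundant 20-nucleotide pieces, probably from its mRNA ends, that begin with a G the template never encoded. They turn up without Dicer, they come through RISC purification, and their longer relatives land in your siRNA window. A compound that merely changed viral transcription could therefore seem to change dicing.

So make that G visible. Use local alignment, because an end-to-end aligner drops the read or calls a mismatch. Permit up to three soft-clipped bases and add them back to the length. At all four segment ends, put reads starting with the extra G in their own column. Please don't mask those ends, because likely siRNAs gather there too.

Now divide the remaining 21–23-nucleotide viral reads by host miRNA reads and multiply by a million. Repeat with the separated reads of that size restored, since we don't know how much they inflate the count. Before crediting the compound, look for a 22-nucleotide peak on both strands that disappears in your knockout.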